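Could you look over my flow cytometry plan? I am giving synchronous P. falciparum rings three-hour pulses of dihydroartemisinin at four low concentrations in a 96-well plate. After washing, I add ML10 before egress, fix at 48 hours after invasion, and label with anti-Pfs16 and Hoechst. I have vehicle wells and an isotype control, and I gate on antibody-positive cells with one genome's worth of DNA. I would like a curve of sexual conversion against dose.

Add a readout of development before drawing that curve. Within the treated cycle, dihydroartemisinin can make more parasites Pfs16-positive without yielding more gametocytes. Your controls cannot exclude this, and stalled asexual cells may fall inside your DNA gate.

Split each well after washout. Keep one portion for cytometry and another unblocked, to identify doses that most parasites survive. Grow a third with N-acetylglucosamine and no ML10.

Taking treatment as day 0, measure parasitaemia in each third portion on day 1, before rupture. On day 4, make Giemsa smears and count only clearly D-shaped or elongated gametocytes per red cell. Plot 100 × day-4 gametocytaemia / day-1 parasitaemia against dose. Show gametocytaemia alongside it, because a falling denominator inflates the rate. Smear treated and vehicle wells again later to catch delayed development.

Now compare treated-to-vehicle ratios from the cytometer and the smears. Evidence for the mismatch is limited, so this also checks whether your line shows it. If only the cytometry curve climbs, label it Pfs16 positivity and describe increased conversion as unconfirmed.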